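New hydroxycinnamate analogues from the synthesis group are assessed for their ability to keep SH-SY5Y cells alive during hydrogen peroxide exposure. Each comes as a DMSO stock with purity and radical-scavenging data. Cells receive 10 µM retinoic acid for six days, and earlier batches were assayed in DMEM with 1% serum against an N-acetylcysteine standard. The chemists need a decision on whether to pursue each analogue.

1. Transfer cells to phenol red-free, serum-free Neurobasal-A with 0.4% antioxidant-free B27 and antibiotics the day before exposure. Protection can go unseen in DMEM with 1% serum, so use that only as a parallel arm, and retest earlier negatives.
2. Establish peroxide doses giving equal injury in both arms, since Neurobasal cultures tend to suffer more.
3. Check analogue toxicity per medium and differentiation state, because safe doses may not transfer.
4. Add analogues simultaneously with peroxide for 24 hours, spacing concentrations tightly to catch narrow windows.
5. Run 5 µM carnosic acid beside 1 mM N-acetylcysteine. The latter succeeds in both media and cannot expose a medium-dependent miss. If carnosic acid fails in Neurobasal, examine its stock and the injury level.
6. Collect WST-1, LDH and cell-free readings to exclude artifacts.
7. Compute 100 × (analogue with peroxide − peroxide alone) / (vehicle − peroxide alone) per medium, with confidence intervals. Test the analogue-by-medium interaction before claiming a difference.
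8. State the cells, medium and injury with every decision, because support for this approach comes from a single responsive compound.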